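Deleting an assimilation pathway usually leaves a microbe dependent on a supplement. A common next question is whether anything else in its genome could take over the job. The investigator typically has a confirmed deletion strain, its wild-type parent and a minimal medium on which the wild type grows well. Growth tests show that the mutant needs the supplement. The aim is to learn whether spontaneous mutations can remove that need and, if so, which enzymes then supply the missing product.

Make substrate concentration a variable in the first selection. Standard media suit the efficient native pathway, whereas a substitute, such as a degradative enzyme running backwards, may need several times more substrate. Simply omitting the supplement can therefore leave plates empty even when a bypass is within easy reach.

1. Prepare supplement-free plates ranging from the standard substrate level to the highest the wild type tolerates. For *Bacillus subtilis* lacking glutamate synthase, use glucose minimal agar with 25 or 134 mM ammonium sulphate, each with and without 74 mM urea. Expect the richest combination to work best. Elsewhere, these amounts are only starting points.
2. Spread about 10⁷ washed cells per plate and incubate for at least eight days, at 37°C for *B. subtilis*.
3. If nothing appears, raise the substrate before plating more cells or starting serial evolution. Report negative results with the concentrations tested.
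4. Pick early and late colonies and sequence them. Inspect read depth, since late colonies can carry amplifications. Add glucose to rich maintenance media, because any fumarase mutants will grow poorly on plain LB.
5. Reconstruct the mutations singly and together. Measure growth rate against substrate concentration beside the wild type, covering about 0–300 mM for ammonium. A fully reconstructed strain may grow on plates that yield no suppressors, so it cannot validate them.
6. Delete the suspected bypass and repeat the productive selection. If suppressors vanish, they depend on that route under those conditions.

Extra substrate may also let the parent divide a little and acquire mutations on the plate, so multiplying mutation frequencies can mislead. That explanation is inferred, and osmotic effects may contribute, which an osmotically matched control would test. More substrate is unlikely to help if it is toxic, another step is limiting, or no enzyme can perform the reaction.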